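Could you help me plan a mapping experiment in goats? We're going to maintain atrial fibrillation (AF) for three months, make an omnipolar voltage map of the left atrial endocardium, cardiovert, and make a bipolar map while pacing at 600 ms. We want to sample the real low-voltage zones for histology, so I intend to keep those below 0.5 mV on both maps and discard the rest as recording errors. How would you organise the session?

Add a map at 250 ms before discarding anything. In human persistent AF, most zones that vanish at 600 ms return with fast pacing. That is not established in goats, but it is a reason to check yours.

Make both bipolar maps with one catheter, unchanged settings and one pacing site, keeping only beats with 1:1 capture. Exclude the pulmonary veins and mitral annulus, pair points less than 3 mm apart along the surface, and set your overlap rule beforehand.

Call an AF zone fixed if it is below 0.5 mV at 600 ms, functional if it is low only at 250 ms, and unconfirmed if it is low at neither. If fast pacing loses capture or restarts AF, list a vanished zone as probably functional but untested.

In the first few goats, compare vanished zones with sites that are normal in AF and have similar voltage at 600 ms. Keep the classes if mainly the zones turn low at 250 ms, and reconsider the cut-off if both fall alike. Then sample each class separately and let the histology tell you which contain fibrosis.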